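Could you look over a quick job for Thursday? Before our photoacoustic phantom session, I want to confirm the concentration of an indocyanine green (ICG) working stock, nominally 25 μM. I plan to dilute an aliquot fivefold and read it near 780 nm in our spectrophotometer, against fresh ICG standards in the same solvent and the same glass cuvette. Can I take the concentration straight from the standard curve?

Yes, the ordinary standard curve is the right tool. ICG gives a misleading spectrum when it is scanned photoacoustically in narrow PTFE tubing. There it shows up as a ring, with bands that are closer in height and about 20 nm redder than in a cuvette. Your comparison uses transmitted light in glass, with sample and standards treated alike, so neither the tubing nor the pulsed laser enters into it.

Here is the plan for Thursday.

1. Blank the spectrophotometer with your solvent in that cuvette.
2. Prepare fresh standards bracketing the expected 5 μM, such as 2, 4, 6 and 8 μM, and shield them from light.
3. Read the standards and the diluted aliquot at the same wavelength, rinsing the cuvette between solutions.
4. Fit absorbance against concentration over the linear range.
5. Calculate the stock concentration as 5 × (sample absorbance − intercept) / slope.

You need no sulfate standards or wavelength correction for this job. Write the calculated concentration on the vial and use it for your dilutions.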